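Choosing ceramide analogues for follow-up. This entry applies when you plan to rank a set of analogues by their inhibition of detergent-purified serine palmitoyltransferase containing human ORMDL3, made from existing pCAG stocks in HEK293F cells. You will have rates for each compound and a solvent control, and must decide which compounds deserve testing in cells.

Inspect the sequence just before the ORMDL3 start codon before rejecting any compound. A known 14-nucleotide cloning remnant there leaves most of the protein apparently shortened at the N-terminus. The complex still forms but, once purified, does not respond to ceramide, so useful analogues could look inactive despite a perfect coding sequence. If you find the remnant, reclone to remove all of it and retain the native asparagine at position 2. This restores regulation. Rank the analogues only with a preparation that saturating C6-ceramide inhibits by a little over half.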